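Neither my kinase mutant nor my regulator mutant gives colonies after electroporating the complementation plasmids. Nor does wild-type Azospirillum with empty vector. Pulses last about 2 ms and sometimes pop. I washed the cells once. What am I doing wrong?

Your cells almost certainly still carry too much salt. One wash leaves enough medium to shorten the pulse and cause arcing, and you should be seeing about 5 ms. Since wild type with empty vector fails too, there's no reason yet to suspect your mutants or inserts.

Grow 50 mL to an OD600 of about 0.5 and chill it. Wash three or four times in 25 to 50 mL of ice-cold 10% glycerol made with ultrapure water, resuspending fully and removing all the supernatant each time. Finish in about 0.3 mL. Use 50 µL with 100 to 500 ng of plasmid in no more than 2 µL, in a cold, dry 2 mm cuvette without bubbles. Start at 2.5 kV, 25 µF and 200 ohms, or 1.8 kV for a 1 mm cuvette. Check that resistance setting, because 100 ohms also gives about 2 ms. Add 1 mL of broth immediately, recover for about four hours at 30 °C, and give the plates three to four days.

Before using any DNA, pulse an aliquot of cells alone. If the pulse is still short, wash again. If it only shortens or pops with DNA added, the plasmid prep is salty, so clean it up and elute in water.

If you get good pulses but no colonies, plate some pulsed cells without antibiotic. Poor survival means you should lower the voltage. Good survival points to the selection or vector, so check the antibiotic concentration and that you have a broad-host-range replicon, such as pBBR1 or RK2. Ordinary pUC and pET plasmids won't replicate in Azospirillum.

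Some strains electroporate poorly even then, so the usual fallback is conjugation, provided your vector is mobilizable. Mix the recipient with an E. coli S17-1 donor, spot on rich agar overnight at 30 °C, and select on minimal malate medium with ammonium and your antibiotic, where the auxotrophic donor can't grow.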